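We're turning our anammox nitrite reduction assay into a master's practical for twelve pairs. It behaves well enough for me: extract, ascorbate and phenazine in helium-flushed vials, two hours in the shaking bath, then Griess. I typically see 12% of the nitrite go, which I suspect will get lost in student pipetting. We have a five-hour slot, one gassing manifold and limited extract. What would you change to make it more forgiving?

I'd lower the starting nitrite to about a quarter of what you use now. If the enzyme stays near saturation, the same activity then removes 40 to 50%, which will survive student pipetting at no cost in extract. Test a half, a quarter and an eighth beforehand, because the percentage stops improving once you fall well below the Km.

I'd also turn the shaking off, since it can lower activity in this assay. The cause and size of the loss are uncertain, so compare still and shaken vials in the same pilot, each with no-extract blanks, and shake only if it helps.

1. Shrink reactions to about 0.5 mL in 20 mL crimp vials, so inhibitory NO can diffuse from a shallow layer into a large headspace. Give each pair two live vials and two no-extract controls, with a few boiled controls for the class. Pool and pretest enough extract for 30 live reactions.
2. Fill and flush the vials that morning, so nobody queues at the manifold. Use butyl stoppers and slight helium overpressure, make the ascorbate fresh, and protect the phenazine with foil. Students can practise gassing on spares during the incubation.
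3. Keep transfers at 50 µL or more. Have students start the reaction with one injection of anoxic nitrite, using a syringe rinsed with anoxic buffer.
4. Sample each vial at 0, 60 and 120 minutes. Its own zero cancels errors in the nitrite addition, and the middle point rescues a botched endpoint.
5. Use one fixed dilution and read Griess in triplicate, developing samples straight away. Make standards in the same reaction mix, since ascorbate suppresses the colour. Check this in your pilot, as less nitrite means less dilution and more ascorbate carried over.

Allow an hour for briefing and setup, two for incubation while they prepare standards, and one for readings and analysis, leaving an hour spare.

If lower nitrite and still vials don't help enough, use the volume saving to double or triple the extract concentration. Extending to three hours is better if extract is tight and the rate stays linear, though it uses up your slack.

Have a novice try the protocol with vials prepared equally far ahead, and pool the class results so that a pair with leaky vials still has data to analyse.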